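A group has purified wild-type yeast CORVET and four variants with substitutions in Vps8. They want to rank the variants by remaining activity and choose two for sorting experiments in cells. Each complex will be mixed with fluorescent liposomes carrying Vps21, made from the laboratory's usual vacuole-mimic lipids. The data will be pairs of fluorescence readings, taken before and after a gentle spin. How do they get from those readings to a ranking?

Start with what the spin separates. Fluorescence is proportional to suspended lipid, and clusters sediment while most single liposomes stay up. If F0 is the initial reading and Fs is the supernatant reading, the tethered fraction is T = 1 − Fs/F0.

Some fraction b sediments with buffer alone. If CORVET clusters a fraction t of the remainder, then T = b + (1 − b)t. A variant's relative tethering is therefore R = (T_variant − b)/(T_wild-type − b).

This ratio is informative only when wild type rises well above background, and that depends on the membrane. The usual vacuole mimic contains 1–2 mol% PI3P, whereas efficient CORVET tethering needs about 10. On the usual lipids, the denominator can approach zero and the ranking becomes mostly noise. High PI3P alone is insufficient, because neither plain dilinoleoyl PC/PE nor a palmitoyl-oleoyl background supports the activity. It follows that the full mixture must stay, with PC giving way to the extra PI3P.

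1. Combine, in mol%, 37.6 PC, 18 PE, 4.4 PS and 2 PA, all dilinoleoyl, with 18 soy PI, 10 long-chain PI3P, 8 ergosterol, 1 diacylglycerol and 1 fluorescent PE. Extrude to 100 nm.
2. Add prenylated Vps21–GDI at one Rab per 1,000 lipids, with 1 mM GTP and 20 mM EDTA. After 30 minutes at 30 °C, add 25 mM magnesium chloride.
3. Incubate each complex at 100 nM with 0.17 mM lipid for 10 minutes at 27 °C, alongside buffer-only and Rab-free controls.
4. Read F0, spin for 5 minutes at 2,500 × g, and read Fs.
5. Calculate R once wild type clearly exceeds both controls.

The 10 mol% figure is a working level based on limited evidence, and it may move with curvature, Rab density or protein concentration. To check it, titrate PI3P to at least 10 mol% using wild type, with PC equal to 47.6 minus the PI3P percentage.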